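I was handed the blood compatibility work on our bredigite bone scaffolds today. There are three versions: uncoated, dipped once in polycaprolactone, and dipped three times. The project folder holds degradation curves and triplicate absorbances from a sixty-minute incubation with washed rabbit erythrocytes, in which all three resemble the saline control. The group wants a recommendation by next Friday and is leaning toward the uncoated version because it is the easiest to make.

Bredigite is a calcium magnesium silicate, so it was still reacting with the buffer when those tubes were collected. The apparent tie could turn into large differences overnight. For now I can only write that no hemolysis was detected at one hour, and mass loss cannot fill the gap.

I'll set up separate triplicates for one and 24 hours at 37 °C, starting with 90 mg of scaffold in 0.9 mL of 1% washed cells in sterile PBS. Each time needs its own saline control, water-lysed control and cell-free blanks, since cells weaken and particles accumulate.

After two spins, I'll take absorbance at 541 nm minus 700 nm, subtract the blank, and compute 100 × (sample − negative)/(positive − negative) with that time's controls. I'll report both percentages and base my recommendation on the later one.

I should also check pH and leave scaffolds in dilute lysate for a day, in case lost hemoglobin mimics protection. The evidence for delayed lysis is thin, and closed tubes probably overstate it, so a high value would need follow-up before I claimed harm in vivo.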